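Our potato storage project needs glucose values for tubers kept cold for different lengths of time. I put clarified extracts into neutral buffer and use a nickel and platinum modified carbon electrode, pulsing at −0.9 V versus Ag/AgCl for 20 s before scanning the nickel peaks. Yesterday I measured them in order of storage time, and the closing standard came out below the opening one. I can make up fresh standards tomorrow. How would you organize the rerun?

Fresh standards alone are unlikely to fix this. Repeated scanning probably left gluconate on the oxidized nickel, lowering the response and understating glucose in your longest-stored tubers. Build the rerun around a mild cathodic cleaning step.

Start with a fresh electrode. For each solution, leave the stirrer off, give your usual pulse, and immediately sweep from 0 to +0.8 V and back. Then apply −0.2 V for 60 s before removing the liquid. Condition with five rounds in clean buffer, calibrate, and measure the extracts in random order with standards interspersed.

You need both negative steps. The strong one makes hydroxide at platinum but does not prevent the fading, while the mild one appears to release product from nickel, where glucose reacts. Resist trying to oxidize the residue away, as holds of just 0 to +0.2 V aggravate the loss.

Support for the exact setting is slim, so first compare nearby potentials and no hold on separate electrodes, repeating your most concentrated standard. Adopt the condition whose raw currents change least, and verify blank baselines and recovery from spiked potato extract.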